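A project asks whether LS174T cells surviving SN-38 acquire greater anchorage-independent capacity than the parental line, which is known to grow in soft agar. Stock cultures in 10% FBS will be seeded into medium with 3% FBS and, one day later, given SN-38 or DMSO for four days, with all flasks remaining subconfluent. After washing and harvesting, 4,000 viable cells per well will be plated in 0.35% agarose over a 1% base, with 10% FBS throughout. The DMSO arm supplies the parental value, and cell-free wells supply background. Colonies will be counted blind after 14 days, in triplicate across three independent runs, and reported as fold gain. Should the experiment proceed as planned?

At a plating efficiency of a few percent, 4,000 cells would yield around a hundred colonies per well, with counting noise near 10%. Triplicates across three runs should therefore resolve a twofold difference. Cell-free background should be small beside such counts, blinding limits scoring bias, and plating equal viable numbers largely corrects for drug killing. Subconfluence removes crowding as an explanation.

The less secure quantity is the denominator. Before plating, the DMSO cells spend five days with 30% of their usual serum, a period spanning several normal doublings and ample for growth signalling and cell state to change. The two arms also need not experience that restriction equally. Control cells that double three or four times increase their demand roughly tenfold, while SN-38 arrests or kills much of the treated population, leaving more serum factors per survivor. Subconfluence shows that space is available, but says little about those factors.

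Returning to 10% FBS in the agarose gives fourteen days for recovery, and the cells may recover completely. Yet a countable colony needs about six doublings, and cells that die or stall on first entering suspension may never reach that threshold. A viability stain would not reveal this weakness. The line's known growth in soft agar does not establish its efficiency after reduced serum.

The resulting error could be as large as the effect sought. If ordinary parental cells formed 200 colonies, DMSO cells 50 and survivors 150, the report would show a threefold gain although survivors performed below the parental line. That outcome is only a risk, but the planned groups cannot distinguish it from a real gain, and replication would simply reproduce it.

The experiment should proceed with one addition: subconfluent parental cells kept in 10% FBS, harvested and plated alongside each run, costing nine extra wells overall. If they match the DMSO arm, the planned fold gain stands. If they differ, the DMSO comparison describes only the drug's effect in reduced serum, and greater capacity than parental should be claimed only if survivors also exceed the added arm.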